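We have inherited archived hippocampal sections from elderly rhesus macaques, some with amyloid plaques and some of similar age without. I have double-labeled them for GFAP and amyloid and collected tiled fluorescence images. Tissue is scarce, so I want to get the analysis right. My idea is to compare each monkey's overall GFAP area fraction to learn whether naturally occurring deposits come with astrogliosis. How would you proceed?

I would pair that fraction with one counting only large GFAP clusters. In plaque-bearing mice, signal can decline away from deposits enough to pull the hippocampal average under control levels, even though local gliosis is plain. That finding is inconsistent across labs, so treat it as a possibility to test in your monkeys.

Begin by marking matching subregions, including the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. Binarize the calibrated images at a common threshold and record the positive area. Next, remove small objects from those very masks using Analyze Particles, without splitting objects, filling holes or restricting shape. The mouse cutoff of 1400 µm² is only a first guess. Settle on a value that eliminates most separate macaque astrocytes while sparing visible clusters before you compare groups.

Add up areas over each monkey's sections, then give the original and filtered areas as percentages of the tissue measured. Report both, subregion by subregion. More clustered signal without more total signal suggests focal astrogliosis.

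Finally, see whether the retained objects surround amyloid and whether the conclusion survives modest changes in settings. Extensive networks in plaque-free animals mean the threshold or cutoff needs another look.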